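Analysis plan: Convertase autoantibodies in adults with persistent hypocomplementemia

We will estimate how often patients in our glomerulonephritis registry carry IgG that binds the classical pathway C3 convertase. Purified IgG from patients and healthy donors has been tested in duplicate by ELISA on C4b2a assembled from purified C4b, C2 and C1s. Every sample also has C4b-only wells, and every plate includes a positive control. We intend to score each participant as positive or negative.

Choice of analysis. Positive or negative scoring becomes misleading when it is used to assign properdin subtypes to antibodies against the alternative pathway convertase, C3bBb. Such antibodies can stay above cutoff with added properdin even though properdin suppresses their activity in serum. Our target is purified C4b2a, which properdin does not stabilize, and the wells contain no C3bBb. Ordinary cutoff scoring therefore answers our question.

Scoring. We will average duplicates and subtract each sample's C4b-only signal. After inspecting the healthy donor values for outliers, we will set the cutoff at their mean plus three standard deviations. Samples above it will count as positive. Plates with a failed positive control will be repeated, as will samples whose duplicates fall on opposite sides of the cutoff.

Reporting. Prevalence will be the number of positive patients divided by the number with valid results, given with a 95% Wilson confidence interval. We will also plot all corrected signals by group. The outcome will be described as convertase binding, since that is what the assay measures.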